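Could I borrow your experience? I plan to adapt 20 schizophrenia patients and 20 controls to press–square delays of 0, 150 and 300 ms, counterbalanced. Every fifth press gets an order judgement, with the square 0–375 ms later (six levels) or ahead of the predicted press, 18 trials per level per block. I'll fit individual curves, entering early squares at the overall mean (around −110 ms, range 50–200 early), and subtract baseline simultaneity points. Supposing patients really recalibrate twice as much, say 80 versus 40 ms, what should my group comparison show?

Let's sketch the curve, with seven timings along the bottom and the probability of answering "square after press" up the side. Six timings are fixed, while the early one is approximate.

What does entering that point at −110 ms do? Suppose our patients' early squares actually average −130 ms and our controls' −90 ms. We have misplaced one point by 20 ms, but it usually lies near the floor of the curve, while the correctly timed points around the crossing largely set simultaneity. We might get roughly a few milliseconds of bias, more with shallow curves, and subtracting baseline removes whatever is common across blocks. To erase 40 ms, we would need large timing errors that differed by both group and block. That is unlikely, and we can check by refitting with logged timings.

Now we take the equipment. The button also clicks and presses on the finger, and the screen adds lag, so both can move apparent simultaneity. With the same hardware throughout, those offsets largely subtract out. The test squares also act as adaptors, but four presses in five reinforce the intended delay, and both groups receive the same mixture.

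So we should see simultaneity move towards later squares by about 80 ms in patients and 40 ms in controls, a group difference near 40 ms. With a between-person standard deviation of roughly 40 ms, twenty per group gives about 87% power, falling to roughly 55% at 60 ms. The grand average should not materially change that comparison.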